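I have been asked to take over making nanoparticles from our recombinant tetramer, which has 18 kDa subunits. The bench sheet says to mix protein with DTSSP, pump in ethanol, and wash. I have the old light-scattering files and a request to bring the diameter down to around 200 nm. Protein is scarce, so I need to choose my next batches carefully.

My instinct is to use extra DTSSP to catch the particles early. But crosslinker present while they assemble can make them bigger as the dose climbs, perhaps by tying clusters together. So my first move is to take it out of that stage.

I'll start with 1 mL of protein at 3 mg/mL in PBS and pump in 4 mL of absolute ethanol at 1 mL/min, at 600 rpm and room temperature. After spinning at 15,000 × g for 15 minutes, I'll sonicate the pellet into 1 mL of PBS. Only now does DTSSP go in, at 5 mM, stirred for an hour at 4 °C. I'll quench for 15 minutes with 30 mM Tris, pH 7.4, spin cold at 20,000 × g for 30 minutes, and redisperse.

I won't spend much protein on ethanol ratios, just one above and one below, since I expect little effect.

This behavior is known from only one protein, so I'll run the old recipe alongside and compare size and recovery. If my unfixed cores dissolve, I'll restore the smallest early dose that holds them.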